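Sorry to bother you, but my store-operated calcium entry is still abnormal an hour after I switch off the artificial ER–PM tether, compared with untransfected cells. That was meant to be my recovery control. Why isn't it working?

My best bet is that the tether hasn't fully let go. If it uses rapamycin or a rapalog with FKBP and FRB, it is effectively irreversible over an hour, and you'll need a reversible system such as iLID. Abscisic acid tethers do reverse, but need several hours. Light-controlled tethers should have largely released within the hour, but high expression can sustain binding in the dark, and room light or calcium imaging with Fura-2, Fluo-4 or GCaMP can reactivate blue-sensitive ones. Lower expression and a red indicator address those problems. With iLID or abscisic acid, a long rigid spacer can also make release slower and less complete. If yours has one and contacts linger, try a shorter version, checking that STIM1 still fits into the narrower gap.

The next possibility is that recovery worked but the comparison is misleading. Transfection and overexpressed ER proteins can alter calcium entry themselves, so your baseline should be cells expressing the same construct that were never induced. Less likely, prolonged tethering has left slower changes in cortical ER or store content. For that, shorten induction to 5 to 10 minutes.

To separate these, compare never-induced, induced and recovered cells at matched expression, following an ER marker by TIRF in parallel. Apply 1 µM thapsigargin in calcium-free buffer, then restore 2 mM calcium, so you see store release and entry separately. Use a fresh dish for each time point because thapsigargin doesn't wash out.

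Persistent contacts mean slow or failed release, while abnormal never-induced cells implicate expression or leak. If contacts are still fading, or both look normal, try 4 hours and overnight recovery. Failing that, rely on never-induced and binding-dead controls.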